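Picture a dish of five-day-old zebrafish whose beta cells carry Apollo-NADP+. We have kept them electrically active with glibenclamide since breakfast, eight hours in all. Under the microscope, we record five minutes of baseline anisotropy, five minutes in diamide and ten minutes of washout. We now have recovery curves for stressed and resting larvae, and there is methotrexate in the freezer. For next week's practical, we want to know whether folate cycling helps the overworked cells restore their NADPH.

Keep all eight hours of stress, but add 50 µM methotrexate or vehicle only for the final hour. Why wait? Stress appears to enlarge the NADP+ pool, and late inhibition leaves that extra NADP+ oxidised. Give methotrexate throughout and the effect disappears, possibly because it also inhibits NAD kinase, so the pool never grows. That explanation still needs direct pool measurements. Then watch where recovery ends: subtract anisotropy at five minutes from anisotropy at twenty. Expect a plateau below baseline with methotrexate, even though the half-time resembles that of vehicle.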